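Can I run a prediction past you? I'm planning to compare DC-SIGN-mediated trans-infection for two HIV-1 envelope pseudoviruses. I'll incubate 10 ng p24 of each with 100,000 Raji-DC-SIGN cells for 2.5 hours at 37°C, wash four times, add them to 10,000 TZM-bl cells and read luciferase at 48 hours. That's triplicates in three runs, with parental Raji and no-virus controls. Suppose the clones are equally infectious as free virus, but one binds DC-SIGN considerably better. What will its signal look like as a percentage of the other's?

It should come out above 100% of the weaker binder's signal, probably clearly so. Better binding leaves more virus on the cells after washing, and with equal infectivity, that should mean more TZM-bl luciferase. I can't give an exact percentage, because capture can saturate and transfer needn't scale proportionally.

Could it matter that Raji cells lack other dendritic cell receptors, such as Siglec-1? It could if you were ranking clones on real dendritic cells, but you're asking specifically about DC-SIGN, so their absence helps. Subtract each clone's parental Raji signal, express the stronger binder as a percentage of the weaker within each run, and summarize across the three runs.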